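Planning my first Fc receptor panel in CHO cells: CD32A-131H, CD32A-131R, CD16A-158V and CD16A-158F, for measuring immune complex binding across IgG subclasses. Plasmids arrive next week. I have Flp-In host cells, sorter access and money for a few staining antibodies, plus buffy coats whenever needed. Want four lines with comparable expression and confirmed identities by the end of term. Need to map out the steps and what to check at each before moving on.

First I'll sequence the plasmids, confirm FRT-compatible backbones and run a hygromycin kill curve. CD16A needs FcR gamma chain for surface expression, so unless my constructs supply it, I'll add it to a shared host first and check by transient transfection.

Next I'll cotransfect pOG44 and each construct at 9:1, alongside empty vector, and select from 48 hours at roughly 500 to 600 µg/mL hygromycin for two to three weeks. Mock cells should die, and correct integrants should be Zeocin sensitive.

I'll stain with IV.3 for CD32A and 3G8 for CD16A, using buffy coat cells as positive controls, and sort only if allele pairs differ by over about 20%. 3G8 slightly favours 158V, so that match is approximate.

Before banking, I'll sequence each line's transgene and test for mycoplasma. I won't rely on the V-selective antibody MEM154 for identity, since it may miss 158V on dim transfectants even when it types donors correctly. Finally, IgG2 complexes should favour 131H, and IgG1 should favour 158V.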